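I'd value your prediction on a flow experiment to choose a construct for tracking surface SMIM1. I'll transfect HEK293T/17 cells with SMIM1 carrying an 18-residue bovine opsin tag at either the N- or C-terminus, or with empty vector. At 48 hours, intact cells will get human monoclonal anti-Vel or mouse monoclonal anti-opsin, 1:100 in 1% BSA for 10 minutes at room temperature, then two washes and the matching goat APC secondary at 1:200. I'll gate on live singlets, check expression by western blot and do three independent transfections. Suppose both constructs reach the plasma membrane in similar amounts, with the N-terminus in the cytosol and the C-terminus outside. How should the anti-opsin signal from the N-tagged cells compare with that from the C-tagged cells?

If we draw the membrane, the C-terminal tag sits outside with the antibody, while the N-terminal tag sits in the cytosol. IgG will not cross an intact membrane during a ten-minute stain, so equal surface delivery gives us very unequal access.

Could background binding make the N-tag look exposed? Empty-vector cells share the same endogenous surface proteins and receive the same antibodies, so that contribution should cancel. For it to mislead us, SMIM1 expression would have to create substantial new binding, which is unlikely in HEK293T cells, with no appreciable rhodopsin or conventional Fc receptors. Damaged cells would not cancel, because they expose real internal tag that the control lacks, but our live gate should remove nearly all of them.

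The tags also differ in that only the C-terminal one enters the secretory pathway lumen and can be glycosylated. To erase the contrast, those glycans would have to nearly abolish binding. Antibodies routinely used against this tag recognise its glycosylated forms, so that is unlikely.

We should therefore see anti-opsin staining at or near empty-vector background for the N-tagged cells, and a clearly higher signal in the transfected C-tagged population. The C-tagged construct is the one to use for surface tracking with anti-opsin. Its anti-Vel staining may be weak because the tag adjoins the Vel epitope, but that would not change this prediction.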